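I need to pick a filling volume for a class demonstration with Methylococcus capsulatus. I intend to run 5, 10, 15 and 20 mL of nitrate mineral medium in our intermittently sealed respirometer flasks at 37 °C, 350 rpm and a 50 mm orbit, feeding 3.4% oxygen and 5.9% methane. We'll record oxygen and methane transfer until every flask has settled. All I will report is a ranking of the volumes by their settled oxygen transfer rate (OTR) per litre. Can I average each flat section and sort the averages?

Yes. With this organism and gas, OTR bends gradually into its plateau over several hours. That matters when someone fits a growth rate or times the end of exponential growth. Your ranking uses only settled heights, so the shape of the approach doesn't enter it.

1. Use identical flasks with the same medium, inoculum density, gas and shaking. Filling volume should be the only thing that differs, because flask diameter and shaking also affect transfer.

2. Let every trace become level, as you intend. The flasks needn't get there together, so choose the flat section separately for each one.

3. Average the OTR readings within each section, in mmol/L/h. Note their scatter too, so that you can see whether neighbouring volumes are clearly separated.

4. Sort the averages from highest to lowest. Under oxygen transfer limitation, expect 5 mL at the top and 20 mL at the bottom, since a smaller fill has more gas-liquid surface for its volume.

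5. If you want to tell the class what sets those heights, estimate each ceiling as the transfer coefficient times the oxygen saturation concentration for your feed. A shake-flask correlation using osmolality, shaking speed, orbit, flask diameter and fill will do. Under your conditions, plateaus should lie about 1–2 mmol/L/h below its predictions.

6. For the same explanation, check that methane uptake stays well below methane transfer capacity. If it does, and the plateaus fall with increasing volume near their predicted ceilings, you can describe them as limited by oxygen transfer.

You don't need a logarithmic plot or any correction for the bend. Report the sorted plateau averages as they stand, and choose your demonstration volume from them.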